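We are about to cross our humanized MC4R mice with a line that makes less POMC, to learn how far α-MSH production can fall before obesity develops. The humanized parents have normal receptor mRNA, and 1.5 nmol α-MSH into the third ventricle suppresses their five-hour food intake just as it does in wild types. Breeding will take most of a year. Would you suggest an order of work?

Check sensitivity before breeding. Your injection could overwhelm a receptor defect that matters greatly when α-MSH is scarce, and you would then blame the resulting obesity entirely on low POMC.

First, establish the minimum reliably effective α-MSH dose in wild-type littermates. Next, challenge both genotypes with vehicle, that minimum, and a fivefold increase. Roughly 40 and 200 pmol are plausible, though too thinly supported to skip the pilot. Finally, test whether the genotype effect depends on dose. A deficit that disappears with more peptide means your cross could overestimate how much α-MSH normal mice need.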